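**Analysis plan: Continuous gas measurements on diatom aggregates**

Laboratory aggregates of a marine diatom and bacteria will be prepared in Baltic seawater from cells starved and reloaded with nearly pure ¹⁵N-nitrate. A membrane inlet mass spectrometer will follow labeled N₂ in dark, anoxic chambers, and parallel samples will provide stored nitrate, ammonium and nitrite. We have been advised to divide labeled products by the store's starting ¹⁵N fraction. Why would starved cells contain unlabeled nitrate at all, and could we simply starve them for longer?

**Rationale.** The source of the unlabeled nitrate is unsettled. Old nitrate may survive starvation, or unlabeled nitrate may enter during reloading, through carryover or from the seawater base. Longer starvation is an untested remedy and would not remove nitrate entering by the second route.

The effect itself is established in Skeletonema marinoi in Baltic seawater media. Starvation and reloading can leave its store only about half labeled, and laboratory aggregates loaded without starvation also fall well short of the tracer's enrichment. Products carry about the same isotope fraction as a well-mixed store, so counting their ¹⁵N understates conversion on any instrument. Dividing by the measured fraction works whichever source is responsible, and brings budgets for dark, anoxic cultures and aggregates close to closure.

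**Procedure.**

1. After each loading, we will remove external tracer by washing the aggregates in nitrate-free NaCl solution of matching salinity.
2. As the chambers are sealed, we will centrifuge three time-zero samples and freeze the pellets at -20°C. These samples take priority, because every product estimate depends on them.
3. We will measure total stored nitrate with a NOx analyzer and stored ¹⁵N-nitrate with the cadmium/sulfamic acid assay, including a standard of known enrichment.
4. We will calculate f = stored ¹⁵N-nitrate/total stored nitrate separately for each loading.
5. We will follow the store and its products in triplicate, confirming that the store does not refill in order to support a constant f.
6. We will express each product as ¹⁵N atoms formed above background. For N₂, this is the excess of mass 29 plus twice the excess of mass 30.
7. We will divide each amount by f and subtract the sum from the stored nitrate lost.

**Decision.** We will keep the present starvation period, report the corrected products and investigate only the residual from step 7 as a possible additional sink or measurement loss.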